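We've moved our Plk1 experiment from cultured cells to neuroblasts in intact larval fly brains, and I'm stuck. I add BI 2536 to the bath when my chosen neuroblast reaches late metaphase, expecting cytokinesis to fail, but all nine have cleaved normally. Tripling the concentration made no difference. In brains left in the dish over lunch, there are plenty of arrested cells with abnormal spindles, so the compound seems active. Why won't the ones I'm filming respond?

Most likely the drug isn't reaching them in time. A neuroblast goes from late metaphase to furrowing in only a few minutes, and in an intact brain the compound must first cross the surface glia that form the blood-brain barrier. The lunchtime brains had far longer, and tripling the dose won't necessarily close that gap. Their arrested cells show that the compound gets in eventually, but those cells lost Polo activity before anaphase.

Measure the delay first. Add the drug at your higher dose, leave it in, and film a whole field every 30 to 60 seconds for at least an hour, even if the first cells cleave normally. Plot each neuroblast's outcome against the interval between addition and anaphase onset, and look for a window between normal cleavage and arrest. Then dose about that far ahead. Since onset is hard to predict, it's easiest to film many cells, including ones not yet in mitosis, and sort them afterwards. The ones you want are the last to enter anaphase with a normal spindle, though slow entry may leave very few.

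To shorten the delay, add a large volume of prediluted drug (an equal volume at twice the final concentration works well), choose superficial neuroblasts, and keep agarose, clot or membrane over the brain to a minimum. A fluorescent dye added the same way will reveal poor bath mixing. If cells go straight from dividing normally to arresting, switch to neuroblasts dissociated with collagenase and papain and plated on poly-L-lysine or concanavalin A. They still divide asymmetrically, and the drug reaches them directly. Titrate again there, starting around 100 nM to 1 µM. Recheck the timing too, because even isolated cells can respond slowly, and the lag depends on the drug and cell type.

The other possibility is that furrowing is less sensitive to Polo inhibition here, since neuroblasts have a polarity-dependent furrowing pathway as well as the spindle-dependent one. Image myosin (Sqh-GFP) or Pavarotti with a spindle marker, and keep filming for 30 minutes after cleavage, because a furrow can ingress and then regress. A disturbed central spindle with continued furrowing would point to this explanation, whereas a completely normal anaphase would point back to delivery.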